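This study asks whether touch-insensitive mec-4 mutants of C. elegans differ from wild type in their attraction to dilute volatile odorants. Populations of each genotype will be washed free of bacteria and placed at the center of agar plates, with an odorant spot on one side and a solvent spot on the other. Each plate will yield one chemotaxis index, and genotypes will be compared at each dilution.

Conventional assays present odor immediately, but washed mec-4 worms clump for roughly 15 minutes while the gradient ages, which should understate their response. Excluding animals at the origin leaves this delay uncorrected. Both genotypes will therefore rest on the plate for 15 minutes, with dispersal confirmed visually, before odorant and solvent are added. Azide will follow 5 minutes later. After a fixed interval exceeding 2 hours, we will calculate (odor − control) / (odor + control), using only worms trapped at the spots. The bias is inferred, and plates run without the wait can test it.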